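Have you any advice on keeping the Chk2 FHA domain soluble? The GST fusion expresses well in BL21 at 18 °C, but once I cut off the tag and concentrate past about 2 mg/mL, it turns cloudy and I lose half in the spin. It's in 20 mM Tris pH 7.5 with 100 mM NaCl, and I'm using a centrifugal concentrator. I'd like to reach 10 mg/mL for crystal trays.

My first move would be to raise the salt and add fresh reductant before cleavage. GST was probably masking marginal solubility, and your buffer offers little protection against self-association or oxidation. Try 20 mM HEPES pH 7.5, 300 mM NaCl, 5% glycerol and 1 mM TCEP. Calculate the pI of the cleaved construct too, and keep the pH at least one unit away from it.

The concentrator is the next suspect, because protein at the membrane gets far more concentrated than the bulk. Spin at about 2,000 g in five-minute bursts, mixing gently between them. Run gel filtration beforehand to remove aggregates that seed further precipitation, along with residual GST and protease.

To find the right buffer without spending a whole prep, take small portions at 1 mg/mL and compare pH 6.5, 7.5 and 8.5 at 150 and 400 mM NaCl, all with TCEP. Add one condition with 50 mM each of arginine and glutamate. Concentrate in 0.5 mL units, leave overnight, spin and measure the supernatant A280. Also run your existing precipitate on a gel with and without reductant. Oligomers that disappear on reduction implicate disulfides, and you'll see whether the pellet is intact FHA domain or a clipped product.

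If no buffer helps, look at the construct boundaries. The isolated domain has been crystallized with a phosphopeptide, so match your ends to that PDB entry. Adding a binding phosphothreonine peptide at about 1.5-fold molar excess while the protein is dilute may also stabilize it, if a complex suits your purpose. Neutralize the peptide stock first, since residual TFA can precipitate protein.

You may not need 10 mg/mL, either. Proteins with modest solubility often crystallize at 3 to 5 mg/mL, so set a tray at the highest concentration that stays clear overnight, and only push further if most drops remain clear.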